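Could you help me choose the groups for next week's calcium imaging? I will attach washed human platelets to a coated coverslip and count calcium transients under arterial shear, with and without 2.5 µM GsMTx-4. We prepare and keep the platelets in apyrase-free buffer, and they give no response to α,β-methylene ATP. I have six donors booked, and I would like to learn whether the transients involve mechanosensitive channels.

Keep your two groups. GsMTx-4 partly inhibits P2X1 calcium responses, which complicates interpretation wherever that ATP-gated channel is active, as it is in thrombi growing from whole blood. Your platelets have no apyrase and do not respond to the P2X1 agonist, so the channel is already desensitised. You need no groups with its antagonist, NF449. Divide each donor's preparation between vehicle and peptide, apply identical shear, and compare transient frequencies within donors. Report the reduction as a percentage of the vehicle value.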